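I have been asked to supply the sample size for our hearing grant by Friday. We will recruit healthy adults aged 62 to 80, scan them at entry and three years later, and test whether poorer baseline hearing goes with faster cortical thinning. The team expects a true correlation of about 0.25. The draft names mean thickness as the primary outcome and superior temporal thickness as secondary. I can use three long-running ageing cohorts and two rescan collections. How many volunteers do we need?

The correlation we can observe is roughly 0.25 times the square root of the reliability of thinning, so I need that reliability first.

I am tempted to assume that the whole-cortex mean is nearly free of noise. However, averaging discards true slope variance in about the same proportion as error. I should budget for a typical region's reliability, or slightly better, until I have done the following.

1. I will process everything with longitudinal FreeSurfer, since treating visits separately costs substantial reliability.
2. I will select comparable adults with at least four scans over more than four years, remove nonlinear age trends, sex and scanner effects, and fit personal slopes in percent per year. Their variance is S. Leftover noise inflates it by around a tenth, while selective dropout lowers it. Two-year slopes would mostly give me noise.
3. I will take E as half the variance of percentage differences between rescans days to weeks apart. Pairs from one session share errors and would flatter us.
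4. I will compute R = S/(S + E/T), where T sums the squared deviations of scan times from their mean. Our schedule gives 4.5.
5. I will try all six pairings of cohort and rescan collection, because a measure that excels in one dataset often looks ordinary in another. Wherever people have three or more scans, I will also compare their squared slope standard errors with E/T.

For 80% power at a two-sided 5% level, I need about 7.85/(0.25² × R) completers. That would be roughly 250 if R were 0.5, and 500 if it were 0.25. I will report the range across pairings, then allow for attrition.

I will also cost a five-year interval, which lifts T to 12.5. That should help far more than changing the outcome, whereas a midpoint scan leaves T unchanged.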